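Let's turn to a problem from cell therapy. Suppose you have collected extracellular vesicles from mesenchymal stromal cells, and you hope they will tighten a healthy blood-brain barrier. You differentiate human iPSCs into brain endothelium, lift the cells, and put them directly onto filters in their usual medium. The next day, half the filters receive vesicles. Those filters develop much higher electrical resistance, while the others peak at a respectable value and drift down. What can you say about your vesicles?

Announce that they tighten a healthy barrier, and you may be mistaking recovery for improvement, because you haven't shown that your controls were healthy. These cells suffer when replated, whether or not they were ever frozen. Without ROCK inhibitor they can lose about half their resistance while still covering the filter and staining beautifully. Pericyte secretions can make up that deficit, and perhaps your vesicles can too.

So give the cells 10 micromolar Y-27632 as you seed them. Twenty-four hours later, replace the medium above and below the filter to remove it, and only then start vesicles or vehicle. From the same harvest, run that pair again without the inhibitor. Read duplicate filters every day for a week, subtract the blank, multiply by the area, and do this for at least three differentiations.

Now, where does the vesicle curve land? Above a high, steady inhibitor-treated control, you have evidence of tightening. If it only catches up with that control, you have rescue. Our knowledge here comes from limited work with pericytes, so for vesicles you need all four curves.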